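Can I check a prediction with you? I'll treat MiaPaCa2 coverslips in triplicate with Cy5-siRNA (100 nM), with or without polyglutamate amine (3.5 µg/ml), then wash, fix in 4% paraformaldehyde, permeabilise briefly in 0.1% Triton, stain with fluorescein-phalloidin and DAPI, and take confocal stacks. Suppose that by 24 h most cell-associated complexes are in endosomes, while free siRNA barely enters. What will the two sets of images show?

I'd expect Cy5 dots inside the polymer-treated cells and almost nothing with free siRNA. Could the Triton undo that by opening endosomes and letting the siRNA wash out? Short RNA alone fixes poorly, but here it is bound to an amine-rich polymer that paraformaldehyde crosslinks to nearby proteins before any detergent arrives. A brief 0.1% treatment might dim the dots a little, but is very unlikely to erase them.

So the prediction holds. With polymer, the stacks will show bright cytoplasmic Cy5 puncta, often clustered around the blue nuclei and lying within the green actin outline. With free siRNA, you'll see similar actin and nuclei, with Cy5 close to background.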